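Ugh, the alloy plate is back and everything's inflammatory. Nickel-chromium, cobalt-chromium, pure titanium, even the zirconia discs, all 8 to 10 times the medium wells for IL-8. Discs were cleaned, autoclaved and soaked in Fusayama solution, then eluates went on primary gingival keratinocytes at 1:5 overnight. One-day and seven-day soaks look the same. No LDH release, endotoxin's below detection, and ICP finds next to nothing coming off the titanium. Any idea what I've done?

It's most likely the Fusayama solution. Even protein-free artificial saliva at 1:5 can raise IL-8 this much in primary oral keratinocyte monolayers without killing them. Every eluate contains it, your medium wells don't, and an equal response from zirconia and nickel-chromium, regardless of soak time, points to something shared. Fusayama is acidic, hypotonic and contains urea and roughly 5 mM calcium. At 1:5, that adds about 1 mM calcium, a big jump if your keratinocytes are in low-calcium medium and enough to start differentiation. What drives the IL-8 is uncertain, though, so adjusting calcium or osmolality may not fix it. Without a Fusayama-only control, you can't yet say anything about the alloys.

The next possibility is something picked up during preparation, such as detergent, polishing compound, autoclave residue or leachate from the tubes. After that comes handling, if the eluate wells got a medium change and the controls didn't. Your endotoxin and LDH results make LPS and cell killing unlikely.

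One plate should separate these. In triplicate, run medium alone, fresh Fusayama at 1:5, 1:10, 1:20, 1:40 and 1:100 (even 1:20 may not be inert), Fusayama incubated in the same tubes without a disc, your existing zirconia eluate, and zirconia extracted directly in culture medium. Add TNF-alpha at 10 ng/mL as a positive control, handle all wells identically, and check the final pH and osmolality. If fresh Fusayama reproduces the rise, you have your answer. If it first appears in the incubated blank, suspect the tubes or storage. If only wells with disc extracts rise, sonicate the discs in ethanol, then in several changes of ultrapure water, before sterilising again.

For the real experiment, I'd extract straight into culture medium at 3 cm²/mL for 72 hours at 37 °C, with a disc-free blank treated identically. If you need saliva for the corrosion conditions, use the highest percentage whose blank stays near baseline, confirm that TNF still gives a clear response in it, and compare everything with that blank. If that dilutes the metals too far, consider 3D oral tissue, whose IL-8 tends to be less affected by saliva, with its own blanks. Be careful about neutralising and then filtering eluates, since calcium phosphate can precipitate and take metal ions with it.

Keep your remaining eluates, as they may be usable further diluted. A nickel chloride series spanning your ICP values will show whether those levels could trigger IL-8 at all.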